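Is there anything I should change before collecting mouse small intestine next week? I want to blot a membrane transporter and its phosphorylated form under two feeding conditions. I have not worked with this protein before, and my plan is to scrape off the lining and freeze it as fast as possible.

Isolate washed villi instead. Scraping can leave fragile transporters too degraded to blot, probably by exposing ruptured cells to digestive proteases. Keep everything at 0–4°C with protease and phosphatase inhibitors. Wash opened gut pieces three times in calcium- and magnesium-free PBS, then rotate them for 30 minutes in PBS with 2 mM EDTA. Shake the villi loose in fresh PBS, then pellet and rinse them before lysis. This takes longer, but phosphorylation changes remain detectable. Your protein's sensitivity is unknown, so first check a trial preparation for full-length signal and fragments.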